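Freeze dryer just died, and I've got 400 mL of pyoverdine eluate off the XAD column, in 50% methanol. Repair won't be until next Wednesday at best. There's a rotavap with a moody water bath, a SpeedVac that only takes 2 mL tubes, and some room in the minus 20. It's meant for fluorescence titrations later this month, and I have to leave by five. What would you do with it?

I'd put it in the minus 20 today and concentrate it when you have time. Pyoverdine should keep well for a week or two if cold and dark.

1. Check that the pH is roughly 5 to 6, since pyoverdine degrades in alkali.
2. Transfer it to tightly capped polypropylene or acid-washed bottles to limit iron pickup, leaving about a fifth as headspace.
3. Wrap them in foil and stand them upright in a tray, as 50% methanol will stay liquid.

The freezer must be rated for flammables. If it isn't, use a spark-free fridge, or leave the bottles in the flammables cabinet overnight and strip the methanol tomorrow.

The methanol has to come off before freeze drying anyway. Rotavap at about 30 °C with the bath heater off, topping up with warm water, and lower the pressure gradually to avoid foaming. Allow a couple of hours to reach 100 to 150 mL, then freeze in aliquots. The SpeedVac is only worth using on a few milliliters of concentrate.

If the repair drags on, you can titrate from that aqueous stock, provided XAD purity is enough. Determine its concentration by absorbance, which is more reliable than weighing the powder. Take a quick UV-visible spectrum in pH 5 buffer today so you can check for changes before titrating.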